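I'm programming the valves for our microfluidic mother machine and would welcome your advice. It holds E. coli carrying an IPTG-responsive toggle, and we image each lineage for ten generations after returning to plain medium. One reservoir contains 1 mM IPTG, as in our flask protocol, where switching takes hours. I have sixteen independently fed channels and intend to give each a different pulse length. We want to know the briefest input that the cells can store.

Spend those channels on four concentrations crossed with four durations. Use 1, 2.5, 5 and 10 mM for 15, 30 and 60 minutes and your proven flask time. However precise the valves are, one reservoir only reveals the minimum at one dose, and a fivefold richer feed might replace hours with about half an hour. Your chip will show whether it does. Compare the fractions of lineages that stay on, increasing IPTG until the benefit ends or elongation slows. Then report the briefest sufficient pulse with its concentration, fraction and time since washout.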